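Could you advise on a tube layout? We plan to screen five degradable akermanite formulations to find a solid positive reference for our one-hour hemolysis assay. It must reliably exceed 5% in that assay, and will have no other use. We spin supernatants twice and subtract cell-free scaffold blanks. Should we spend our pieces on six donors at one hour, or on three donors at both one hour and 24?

Shed particles would be most people's worry, but your spins and blanks cover them.

You would be judging a slowly acting material at an early cutoff, which can make a late responder look inactive. Some cattle bacteria are mistyped that way, because their sulfide test turns positive after the standard reading. Reactive scaffolds, too, can spare cells for an hour and lyse many by the next day, so that an early reading understates their harm.

That may well happen with yours, but it matters only if eventual damage is the question. Your reference must work within the hour, so a late-acting formulation is unsuitable whatever it does overnight. Use six donors at one hour, with your normal saline and water controls, and select a formulation that clears 5% comfortably with every donor.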